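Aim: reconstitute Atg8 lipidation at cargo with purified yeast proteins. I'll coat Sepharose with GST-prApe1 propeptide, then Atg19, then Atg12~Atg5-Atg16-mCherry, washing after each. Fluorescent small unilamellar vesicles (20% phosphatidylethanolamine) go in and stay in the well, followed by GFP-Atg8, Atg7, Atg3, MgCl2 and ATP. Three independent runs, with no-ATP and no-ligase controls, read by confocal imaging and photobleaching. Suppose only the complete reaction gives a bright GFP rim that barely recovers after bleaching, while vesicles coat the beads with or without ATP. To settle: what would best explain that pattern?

Free vesicles stay in the well, so Atg8 could conceivably be lipidated on them before they dock. However, the ligase was loaded onto the beads and the excess washed away. At 20% phosphatidylethanolamine, Atg7 and Atg3 alone work poorly, and the dark no-ligase control shows that they cannot produce the rim. Any ligase that leaches off will be very dilute compared with that at the surface, where vesicles are already held without ATP. Lipidation in solution should therefore contribute little.

The best explanation is that cargo-bound Atg19 recruits the ligase, which captures vesicles and drives ATP-dependent Atg8 lipidation there. Poor recovery after bleaching fits Atg8 covalently anchored in those tethered membranes.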